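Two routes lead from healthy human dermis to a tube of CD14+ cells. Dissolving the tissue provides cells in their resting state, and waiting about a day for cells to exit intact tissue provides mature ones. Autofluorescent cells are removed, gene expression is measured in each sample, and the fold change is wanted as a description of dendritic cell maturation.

Dissolved tissue releases CD1c+ dendritic cells plus CD1c− macrophages, but essentially only the former exit unaided. Suppose macrophages contribute a share f of digest RNA. A dendritic-specific gene fixed at level x then reads (1 − f)x before and x after, an artificial rise of 1/(1 − f). Macrophage genes correspondingly collapse. Both errors vanish at f = 0, so **purify CD14+CD1c+ cells by both routes**. Because laboratories differ on the premise, test whether your CD1c− cells remain in the tissue and remain negative after 24 hours cultured alone.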